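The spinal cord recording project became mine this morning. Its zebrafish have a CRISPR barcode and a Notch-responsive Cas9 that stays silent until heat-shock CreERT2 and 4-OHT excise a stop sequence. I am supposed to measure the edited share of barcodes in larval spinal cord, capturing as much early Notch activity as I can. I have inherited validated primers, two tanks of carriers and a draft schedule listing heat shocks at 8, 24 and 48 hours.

I doubt those three shocks will buy much over one, which would mean something like 20% editing. Although excision is irreversible, each short supply of CreERT2 probably reaches few cells. I need many more opportunities with 4-OHT already present, which could lift editing toward 80% with survival essentially unchanged.

The eight-hour shock stays, at 37°C for 35 minutes, followed by a night at 28.5°C in 10 µM 4-OHT. I am replacing the others with a thermocycler run starting at 24 hours. Every carrier gets a PCR tube and 100 µl of the drug solution, then sixteen 25-minute pulses at 37°C, each followed by 45 minutes at 28.5°C. I must switch off the heated lid and replenish the drug after cycle four. At about 48 hours, they get another four hours of 4-OHT in dishes and a wash.

Larger deletions are the price, so my cleanup must spare short fragments. My expectations come from scant brain data, so I will first compare sequenced editing and six-day survival with singly shocked siblings, including a cycled no-drug control.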